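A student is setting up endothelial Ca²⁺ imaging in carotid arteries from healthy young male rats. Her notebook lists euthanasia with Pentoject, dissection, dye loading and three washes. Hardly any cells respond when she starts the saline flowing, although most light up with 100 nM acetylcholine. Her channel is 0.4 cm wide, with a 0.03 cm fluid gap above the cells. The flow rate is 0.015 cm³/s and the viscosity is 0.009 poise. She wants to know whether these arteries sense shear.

**Why does the word Pentoject in her notebook matter?**

This pentobarbital formulation can leave rat carotid endothelium almost unresponsive to flow, and the suppression outlasts dissection, loading and washing. Euthatal at the same dose apparently does not. The brand difference rests on one laboratory's work, and excipients are only a possible explanation.

**What do her acetylcholine response and flow settings establish?**

The cells are alive and loaded with dye. Their flow signalling may still be blocked, because shear seems to trigger acetylcholine release, a step that the added agonist skips. Shear equals 6ηQ/(wh²), using viscosity η, flow Q, width w and gap h. Her values give 2.25 dyn/cm², which is adequate provided she verifies that the pump delivers that flow.

**What should she do before drawing a conclusion?**

She should prepare arteries from a few rats killed by an approved rising CO₂ procedure and compare them with her Pentoject preparations, scoring flow and acetylcholine separately. If nearly every cell now responds to flow, the drug is implicated. CO₂ should be her default, and any barbiturate product should pass this comparison before use.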